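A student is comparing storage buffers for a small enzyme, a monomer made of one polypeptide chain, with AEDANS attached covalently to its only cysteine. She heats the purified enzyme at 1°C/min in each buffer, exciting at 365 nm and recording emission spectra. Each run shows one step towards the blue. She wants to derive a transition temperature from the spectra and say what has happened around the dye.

Each spectrum is a sum over the dye's environments. If a fraction f of the protein has converted from state A to state B, the intensity at any wavelength is I = (1 − f)IA + fIB. A blue step therefore says that state B emits further to the blue, which for AEDANS generally means less polar surroundings.

In a noncovalent complex, B could simply be a released subunit, and identifying it would require that subunit's own spectrum. This enzyme is a single chain with no partner to leave. The ordinary interpretation therefore holds: the dye becomes more shielded from water as the protein denatures or aggregates.

To locate the change, form L = I450/I535, which cancels concentration and rises with f. Scale it between the lower and upper baselines as P = (L − LA)/(LB − LA). Then fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d is the width.

P equals f only if both states are equally bright at 535 nm, so she should call T0.5 an apparent midpoint. With heating rates matched, she can compare her buffers directly.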